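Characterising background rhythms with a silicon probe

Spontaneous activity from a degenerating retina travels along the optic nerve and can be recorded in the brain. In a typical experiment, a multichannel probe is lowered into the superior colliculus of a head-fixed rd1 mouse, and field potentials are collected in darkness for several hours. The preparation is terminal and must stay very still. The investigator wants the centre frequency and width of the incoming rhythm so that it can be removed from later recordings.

Anaesthetise with ketamine/xylazine, even though urethane is more convenient for long sessions. The probe picks up a rhythm generated in the retina, so a drug that alters the generator also alters this recording. Urethane yields a deceptively clean peak near 7-8 Hz, roughly 1 Hz wide. Under ketamine/xylazine, the retinal peak lies at 10-15 Hz and spans about 5 Hz, agreeing in frequency with isolated retina.

Give 87.5 mg/kg ketamine and 10 mg/kg xylazine intraperitoneally, and add 10% ketamine doses before the first hour ends. Avoid benzodiazepines, isoflurane and barbiturates, because the oscillator depends on inhibition.

Filter five-second epochs at 1-45 Hz, remove artefacts and average the spectra. Model log power as an aperiodic background plus Gaussians, taking the mean as the centre and 2.355 standard deviations as the width. Use the medians across mice, and broaden the band to cover the spread of centres.

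Few animals underlie these expectations, so keep the filter adjustable. Check that the peak matches a simultaneous corneal recording and is missing in healthy mice.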